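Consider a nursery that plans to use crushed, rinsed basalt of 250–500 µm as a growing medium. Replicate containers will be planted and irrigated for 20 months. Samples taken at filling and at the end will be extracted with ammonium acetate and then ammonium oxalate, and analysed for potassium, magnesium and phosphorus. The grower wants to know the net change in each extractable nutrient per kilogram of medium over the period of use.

The right calculation here is final yield minus initial yield.

That difference is misleading when it is presented as the amount of newly formed secondary material. Both reagents dissolve some original rock, and crushed basalt gives more to them before prolonged leaching than after. An estimate of new material can then be negative, which is physically meaningless.

The grower, however, is asking how the extractable pools themselves change. Every gain and loss belongs in that answer, whichever phases supply the nutrients. A smaller contribution from the original rock is part of the quantity being measured, and a negative result has a straightforward meaning. Subtracting an equally leached, unplanted control would answer a different question, namely how much difference the plants make.

The work proceeds as follows.

1. Take triplicate samples from each container at both dates, determine their dry mass, and include reagent blanks with every batch.
2. Use the same extraction each time. In one suitable procedure, 1 g is shaken for 60 minutes in 40 mL of 0.2 M ammonium acetate at pH 4.5. The pellet is then shaken for 2 hours in 40 mL of 0.2 M ammonium oxalate at pH 3.0. Both stages run at room temperature.
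3. Centrifuge each extract for 20 minutes at 4700 rpm, filter at 0.45 µm, and measure the nutrients.
4. Multiply the blank-corrected concentration in mg/L by the extract volume in litres, and divide by the dry mass in kilograms.
5. For each nutrient and reagent, subtract the container's initial mean from its final mean. Average these changes across containers and give their uncertainty.

The nursery should go ahead with the simple before-and-after design, list both yields, and report each signed difference as a net change in extractable nutrient. A negative value should be accepted as a decline in that pool.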